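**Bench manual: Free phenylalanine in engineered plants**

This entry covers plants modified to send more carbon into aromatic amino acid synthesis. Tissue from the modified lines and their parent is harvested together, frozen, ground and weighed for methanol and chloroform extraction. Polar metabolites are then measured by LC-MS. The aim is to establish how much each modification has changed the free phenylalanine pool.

Measured phenylalanine includes whatever forms from arogenate during extraction. Plain water lets about half convert, inflating results up to sixfold in arogenate-rich tissue, and labelled phenylalanine cannot reveal this.

1. Separate phases with cold 1% 2-amino-2-methyl-1-propanol at pH 10, because even mild acidity drives conversion.
2. Freeze-dry the upper phase and redissolve it in 80% methanol containing 1 mM NaOH to maintain protection.
3. Resolve the compounds by zwitterionic HILIC, because arogenate also produces phenylalanine ions inside the spectrometer.
4. Integrate only the peak at authentic phenylalanine's retention time, since fragmentation cannot distinguish them.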